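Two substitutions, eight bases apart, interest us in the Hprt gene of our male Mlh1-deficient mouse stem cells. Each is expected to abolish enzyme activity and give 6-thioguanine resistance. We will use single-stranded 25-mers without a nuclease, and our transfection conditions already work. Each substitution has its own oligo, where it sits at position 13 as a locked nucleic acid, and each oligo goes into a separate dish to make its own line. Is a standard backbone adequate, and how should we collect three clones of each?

A standard backbone is fine. Trouble comes when one oligo must carry a selected central change together with a second change in its 5′ arm. Cleavage between them usually drops the outer one, unless the three linkages immediately inward of it are phosphorothioate. Your substitutions are neighbours in the gene, but each is the sole, central change on its own oligo. Trimming the arms removes only bases that already match the genome.

Go ahead with your normal protocol. Clear pre-existing Hprt mutants with HAT medium, let the cells recover in HT medium, and transfect the two dishes plus a mock control. Culture for about a week before adding 6-thioguanine, so that existing enzyme can decay.

Compare colony counts with the mock, because repair-deficient cells readily acquire unrelated Hprt mutations. If the oligo plates are well above background, sequence about six colonies from each, and pick more if background is substantial. Keep three confirmed clones per substitution and freeze any spares.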